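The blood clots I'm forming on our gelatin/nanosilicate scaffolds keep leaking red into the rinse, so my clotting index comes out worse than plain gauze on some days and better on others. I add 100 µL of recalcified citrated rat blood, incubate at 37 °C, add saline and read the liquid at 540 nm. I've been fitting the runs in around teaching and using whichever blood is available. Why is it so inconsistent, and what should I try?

The likeliest cause is the blood itself. Clotting varies between rats and with storage, so a fixed incubation can catch a firm clot one day and a half-formed one the next. Use blood within about four hours of collection, kept at room temperature with a consistent 9:1 ratio of blood to citrate. Run gauze and blood-only controls alongside triplicate scaffolds in one uninterrupted session.

Next, check recalcification and timing. Add 10 µL of 0.2 M calcium chloride per 100 µL of blood immediately before each application, and stagger the starts. Pipette the rinse gently down the wall, keeping volume and soak time fixed.

Saline also leaves escaped cells intact, and they scatter light and settle while you read. Draw off the rinse, mix it and lyse an aliquot in a fixed excess of water, treating your 100 µL whole blood reference identically.

To separate the causes, try one fresh draw at 2, 5 and 10 minutes and spin some of each saline rinse. A red pellet under colorless liquid means untrapped cells, while a red supernatant means hemolysis, from the scaffold if the controls are clear. If only the scaffolds shed cells, check whether blood soaks in or the gelatin softens, which would call for more open pores or more crosslinking. If the index stays noisy, compare tube inversion clotting times.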